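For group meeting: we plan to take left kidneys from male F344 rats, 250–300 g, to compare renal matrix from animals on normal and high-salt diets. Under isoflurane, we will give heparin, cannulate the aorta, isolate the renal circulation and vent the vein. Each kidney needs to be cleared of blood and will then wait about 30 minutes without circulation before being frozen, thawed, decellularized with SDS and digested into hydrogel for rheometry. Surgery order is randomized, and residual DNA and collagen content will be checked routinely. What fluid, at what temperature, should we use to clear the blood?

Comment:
What we need from these kidneys is their matrix, so we should judge the flush by whether it removes blood and leaves that matrix alone. The ordinary choice would be cold phosphate-buffered saline, and the question is whether anything in our procedure defeats it.

The half hour without circulation might suggest a transplant preservation solution. Those solutions limit cell swelling and help cells recover on reperfusion, but we are going to rupture the cells by freezing and then extract them with SDS. We would be paying to protect something we intend to discard. Proteases released during the wait are more relevant, since they could attack the matrix itself. However, fibrillar collagen is resistant to most of them, thirty minutes is short, and chilling slows their activity considerably. Any cleavage should be slight beside the deliberate digestion we use to make the gel.

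Cold fluid could itself cause trouble by constricting renal vessels and trapping blood, perhaps more so in high-salt animals with altered arterioles. That would be the strongest argument for a warm flush. But our rats are heparinized, isoflurane favours vasodilation, and we are perfusing an isolated circulation with an open outlet. Rat kidneys normally blanch readily under these conditions, and we can see it happen. Small amounts of remaining blood will then be lysed by thawing and washed out with detergent, so they are unlikely to reach the rheometer.

We might also wonder whether saline would erase a salt-dependent difference between the diets. It will exchange freely diffusible sodium, but so will every later wash. The differences that can survive into a hydrogel lie in matrix composition and crosslinking, which a brief isotonic rinse should preserve. Randomized surgery order already covers drift in our technique.

We will clear the kidneys with ice-cold PBS at about 4 °C, until they are pale and the effluent runs clear, and keep them cold until freezing. We are confident that this is sufficient.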